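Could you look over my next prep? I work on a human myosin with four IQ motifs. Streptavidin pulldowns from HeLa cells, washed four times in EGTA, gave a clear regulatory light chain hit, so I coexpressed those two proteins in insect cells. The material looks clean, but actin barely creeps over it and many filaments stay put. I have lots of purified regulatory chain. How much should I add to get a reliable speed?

Test calmodulin first, because more regulatory chain could hold your speed down. Your washes selected whichever chain lets go most slowly. Calmodulin can disappear completely during EGTA washing and still be needed on most motifs for gliding in EGTA.

Start with the prep you have. Run a calmodulin series from 0 to 10 µM, a regulatory-chain series, and the two combined. Fit speed to v = v0 + (vmax − v0)C/(EC50 + C), where C is what you add and v0 is your current speed. Recovery with calmodulin points to unfilled sites. Poorer recovery with both probably means that regulatory chain is taking those sites.

Meanwhile, redo the pulldown in 1 mM calcium beside 1 mM EGTA, with an IQ deletion for each. Calmodulin may emerge only with calcium, but keep your gliding buffer calcium-free, as calcium can impair movement.

If you see that pattern, coexpress all three proteins, purify and assay with ample calmodulin, and add no free regulatory chain. Myosins differ, so let your curves decide, and measure chain ratio and complex mass before quoting a stoichiometry.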